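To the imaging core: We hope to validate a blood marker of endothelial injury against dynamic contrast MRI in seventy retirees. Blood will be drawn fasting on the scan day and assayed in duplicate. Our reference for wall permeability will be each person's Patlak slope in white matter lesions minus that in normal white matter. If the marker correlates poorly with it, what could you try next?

Before changing the assay, we'd examine the reference, which subtracts rates from two tissues that may have unequal exchange areas. Such a difference reflects the quantity of barrier as well as its quality, and can disagree with a perfectly good measure of quality alone.

Each Patlak slope is approximately permeability multiplied by vessel surface. Someone with badly injured but scarce lesion vessels could score low, weakening the correlation and leading you to discard a useful marker.

We would return plasma volume (vp) for both regions and check which is higher, as centres get opposing answers. We'd then calculate the regional slope contrast with and without vp as a covariate, accounting for repeated measures, and test its relation to your marker each way. Please report vp and both versions.

Should adjustment abolish the contrast, the lesion vessels could still be leakier. They can be fewer and wider, with more plasma behind each unit of surface. For a reference closer to permeability, ask us for vessel architecture imaging, so that we can divide each slope by estimated surface.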